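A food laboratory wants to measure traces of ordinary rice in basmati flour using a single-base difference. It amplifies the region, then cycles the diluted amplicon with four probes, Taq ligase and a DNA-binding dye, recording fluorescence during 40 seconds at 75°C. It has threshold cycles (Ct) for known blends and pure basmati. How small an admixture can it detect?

Let f be the foreign allele's frequency and g the false joining, expressed as an equivalent frequency. Both products amplify with efficiency E, so signal after n cycles is roughly proportional to (f + g)(1 + E)^n.

Well above background, this gives Ct = a + b × log10(f), where b = −1/log10(1 + E). Because g has dropped out, a good standard curve cannot establish sensitivity.

Pure basmati reveals g. Run about 25 replicates, take their mean Ct m and standard deviation s, and substitute the cutoff m − ks:

Limit = 10^((m − ks − a)/b), with k = 3 for detection and 10 for quantification.

Now reduce g. The ligase apparently joins transiently bound probes during the read, even 5–10°C above their predicted melting temperatures (Tms). Ten extra seconds can roughly triple both limits. Therefore use the shortest read your cycler performs reliably, and pair a 65–67°C probe with a 69–70°C probe on each strand.

The mechanism is inferred from limited evidence, so measure both limits before and after shortening the read.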